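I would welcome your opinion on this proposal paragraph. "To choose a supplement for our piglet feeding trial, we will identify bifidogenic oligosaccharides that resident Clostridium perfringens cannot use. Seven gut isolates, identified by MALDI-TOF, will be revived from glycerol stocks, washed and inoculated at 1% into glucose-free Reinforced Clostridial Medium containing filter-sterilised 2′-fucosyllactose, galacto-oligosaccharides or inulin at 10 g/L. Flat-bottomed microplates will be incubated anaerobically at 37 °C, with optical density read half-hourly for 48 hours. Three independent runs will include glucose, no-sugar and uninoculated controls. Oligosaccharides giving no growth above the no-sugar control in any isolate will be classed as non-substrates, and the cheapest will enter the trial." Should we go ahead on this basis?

What I need to know first is whether an isolate that uses one of these sugars would necessarily look different from the no-sugar control. Turbidity reports sugar use well when the added sugar is what limits growth, as in a minimal medium. Reinforced Clostridial Medium without glucose still contains peptone, meat and yeast extracts and, in the usual recipe, soluble starch. C. perfringens digests starch and can obtain energy from amino acids, so I would expect appreciable growth with nothing added.

The glucose control partly answers this, because it shows whether a readily fermented sugar rises above that background. It cannot show that slow or partial use would do so. An isolate might turn to an oligosaccharide only late, when settling, lysis and bubbles from this vigorous gas producer obscure a modest gain in density. Since a negative result qualifies a supplement, that error could send a usable substrate into the piglets.

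Other worries seem smaller. Washing and a 1% inoculum make glycerol carryover negligible, and filter sterilisation avoids heat hydrolysis. Commercial galacto-oligosaccharides often contain lactose and glucose, but these would tend to exclude a good candidate, which is the safer mistake. Other gut bacteria could release sugars for C. perfringens, but that is a question for the feeding trial.

I would go ahead with two changes. First, use a starch-free medium with the extracts reduced until every isolate grows poorly without sugar but strongly with glucose. Second, class an oligosaccharide as a non-substrate only if chromatography of the 48-hour supernatant shows it intact relative to the uninoculated control. I am fairly confident that background growth will be substantial in the present medium, and less sure that it would conceal use of these particular sugars, but turbidity alone leaves too much risk of a falsely reassuring result.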